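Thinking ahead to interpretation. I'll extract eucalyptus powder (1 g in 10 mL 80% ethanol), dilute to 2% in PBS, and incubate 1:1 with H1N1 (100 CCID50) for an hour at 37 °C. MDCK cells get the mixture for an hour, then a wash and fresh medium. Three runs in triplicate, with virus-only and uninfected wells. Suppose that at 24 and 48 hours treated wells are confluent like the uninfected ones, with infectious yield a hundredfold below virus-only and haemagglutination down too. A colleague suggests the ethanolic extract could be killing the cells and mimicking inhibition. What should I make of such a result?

Your colleague's mechanism is possible in principle, since dead cells make little virus, so it helps to work out the exposure. Diluting 80% ethanol extract to 2% gives 1.6% ethanol, and mixing with virus halves that to 0.8%. MDCK cells generally tolerate that easily for an hour, and it is far below the tens of percent needed to inactivate influenza directly.

The plant constituents could be toxic in their own right, but your observations address that. To cut yield a hundredfold by killing cells, the extract would have to destroy much of the monolayer, and you would see rounding, gaps and detachment. Treated wells that match uninfected ones at both 24 and 48 hours don't fit that explanation. Confluence can miss subtler metabolic injury, but a one-hour exposure followed by washing would have to suppress virus production by 99% for two days while leaving the cells looking normal. That is unlikely.

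I would also consider whether eucalyptus tannins could carry over and interfere with the readouts, particularly haemagglutination. The wash and fresh medium should leave only a small fraction of the extract, and titration dilutes it further. The fall in infectious yield also agrees with the haemagglutination result, so I wouldn't attribute either to assay interference.

I would read this as real inhibition of H1N1 infection in vitro, at an exposure that causes no visible cell damage. Because the extract meets the virus first and is present only through adsorption, the likeliest explanation is direct inactivation of virions or blocked attachment or entry. The hundredfold figure describes yield after growth, so it needn't equal the fraction of inoculum inactivated, and it doesn't show activity against an established infection. A matched 0.8% ethanol control and an extract-only viability assay would document the point for your colleague, and I would expect both to support your reading.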